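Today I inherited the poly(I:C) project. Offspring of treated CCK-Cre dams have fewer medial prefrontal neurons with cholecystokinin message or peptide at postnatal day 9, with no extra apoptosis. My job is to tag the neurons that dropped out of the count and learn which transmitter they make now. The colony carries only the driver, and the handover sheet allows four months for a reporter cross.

I may not need those months. A neuron can lose detectable cholecystokinin and still carry enough Cre to activate a virus. I'll stain day 9 treated and control sections for Cre itself, once with the peptide and once with the message, then divide marker-negative Cre cells by all Cre cells in each pup. If treatment increases that proportion and leaves Cre numbers intact, I'll inject a Cre-dependent herpes simplex reporter on day 9 and check transmitters in all tagged cells on day 12. Retention is poorly characterized, so I'll trust only ages I have stained.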